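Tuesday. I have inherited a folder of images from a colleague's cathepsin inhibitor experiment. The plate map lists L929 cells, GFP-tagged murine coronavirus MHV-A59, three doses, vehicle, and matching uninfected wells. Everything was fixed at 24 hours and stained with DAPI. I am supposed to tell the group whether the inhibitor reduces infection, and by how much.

My first thought is to count green cells, but what does an infected cell look like by now? This virus fuses cells and kills them, and GFP fades quickly during death. Some syncytia could be attached yet dark. I would call them uninfected, probably most often in vehicle, and undersell the inhibitor.

So I need to find syncytia from DAPI alone. I'll keep big clumps during segmentation, merge closely spaced nuclei and filter by cluster size. I'll tune that against syncytia I mark by hand, including dark ones, and require almost no detections in equally crowded uninfected wells. The drug-only wells will expose any clumping.

My table will show nuclei, GFP area, syncytium count and cluster area per imaged area. I'll also score the fraction of nuclei in either mask, once each, then calculate 100 × (vehicle − treated) / (vehicle − uninfected).

I don't know how much dark syncytia matter here, so I'll overlay the masks at every dose. Detached cells will remain uncounted. I'll believe the drug works if GFP and syncytia both drop while cell number holds.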